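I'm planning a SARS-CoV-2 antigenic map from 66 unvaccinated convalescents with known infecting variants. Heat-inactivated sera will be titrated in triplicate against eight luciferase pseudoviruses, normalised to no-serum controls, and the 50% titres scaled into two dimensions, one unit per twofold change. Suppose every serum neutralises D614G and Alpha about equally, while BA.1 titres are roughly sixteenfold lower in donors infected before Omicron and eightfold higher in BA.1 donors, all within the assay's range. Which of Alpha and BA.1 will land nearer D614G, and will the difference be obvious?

I first wonder whether the handling could invent this pattern. Heating removes complement while largely sparing IgG. Serum can affect cell health and luciferase output, which no-serum controls won't reveal, and plastic can adsorb some antibody or virus. But these effects should be broadly shared across pseudoviruses. Even a spike preparation that was unusually easy to neutralise would shift all sera in one direction. None of this plausibly makes BA.1 sixteenfold harder for one donor group to neutralise and eightfold easier for another.

Could flattening into two dimensions mislead me? With eight variants, some distances may be compromised, so I would compare the fit with a three-dimensional one. To change this answer, though, the distortion would have to erase three or four units supported by both donor groups, with no titres outside the assay's range. That is very unlikely, because this contrast should be a dominant axis of the map, while matching titres give the fit no reason to separate Alpha from D614G.

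I expect Alpha to land much nearer D614G, probably within one unit, and BA.1 roughly three to four units away, perhaps slightly more depending on where the sera sit. The difference will be obvious.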